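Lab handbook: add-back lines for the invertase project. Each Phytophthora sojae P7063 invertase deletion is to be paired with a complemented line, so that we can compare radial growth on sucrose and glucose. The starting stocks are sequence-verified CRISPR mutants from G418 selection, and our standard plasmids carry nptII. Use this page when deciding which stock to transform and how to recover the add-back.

Qualify stocks by drug sensitivity and RNA. Rejecting everything with a genomic nptII band would waste usable recipients, because that band often outlasts resistance. In P7063, an Avr1b-1 knock-out that has lost resistance and detectable transcript can be selected on G418 a second time. How dependably other mutants follow isn't established, which is why step 6 is compulsory.

1. Consult the allele map. This procedure is for stocks in which nptII was only the selection marker. Where it replaces the invertase gene, plan on another marker.
2. Subculture several mutants on medium without G418. You need several because some remain partly resistant.
3. Put each on 50 μg/ml G418, with wild type to show that the drug works and a resistant line to show that the plates support growth. Accept only mutants that do not grow at all. Be strictest here, since even a feeble grower gives many false positives.
4. Do RT-PCR for nptII. Actin checks the cDNA, and the resistant line checks the assay. Choose a sensitive stock with no detectable transcript, as this is the kind that gives a clean background.
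5. Transform its protoplasts by the PEG method with the add-back construct and fresh nptII plasmid, and select on 50 μg/ml G418. Use an invertase copy with synonymous changes at the old guide sites, so that any lingering Cas9 and guide will not cut it.
6. On the same day, mock-treat part of that batch without plasmid and plate it on G418. An empty mock plate beside colonies from the real transformation supports reuse in this stock.
7. Purify, genotype and confirm invertase expression. The sugar comparison needs a restored, expressed gene, which survival on G418 does not show.

Move to a second marker that works in P7063 if no stock gives a clean background. Hygromycin B appears unsuitable, as P. sojae can grow on it. For any stock that passes steps 3 and 4, our standing choice is fresh nptII and G418.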